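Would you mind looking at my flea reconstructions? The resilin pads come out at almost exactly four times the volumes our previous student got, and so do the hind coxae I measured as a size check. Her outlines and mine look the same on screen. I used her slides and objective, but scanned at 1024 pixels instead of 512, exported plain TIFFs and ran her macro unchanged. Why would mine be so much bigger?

Her macro is almost certainly applying her pixel size to your images. Over the same field, 1024 pixels instead of 512 halves the pixel width, so each outline contains four times as many pixels. With the same z step, every volume quadruples, including the coxae. Plain TIFFs often lose their calibration, and the macro may have hers written in.

1. Open an original microscope file from each of you in Fiji through Bio-Formats, and compare voxel sizes under Image > Properties. Your pixel width should be half hers, with the same depth.
2. Search the macro for setVoxelSize, Set Scale, Properties or a fixed number multiplying the pixel count. Enter your values in a copy or, better, have it read them from the original files.
3. Check any settings expressed in pixels. To match her processing, double blur radii in x and y, and quadruple minimum object areas or voxel counts.
4. Rerun one specimen that she also measured. The volumes should now agree closely.

You don't need to rescan. If the metadata confirm the same field width and z step, dividing your existing volumes by four corrects the scale. Have the macro print voxel dimensions beside each result, so that the next person spots any mismatch immediately.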